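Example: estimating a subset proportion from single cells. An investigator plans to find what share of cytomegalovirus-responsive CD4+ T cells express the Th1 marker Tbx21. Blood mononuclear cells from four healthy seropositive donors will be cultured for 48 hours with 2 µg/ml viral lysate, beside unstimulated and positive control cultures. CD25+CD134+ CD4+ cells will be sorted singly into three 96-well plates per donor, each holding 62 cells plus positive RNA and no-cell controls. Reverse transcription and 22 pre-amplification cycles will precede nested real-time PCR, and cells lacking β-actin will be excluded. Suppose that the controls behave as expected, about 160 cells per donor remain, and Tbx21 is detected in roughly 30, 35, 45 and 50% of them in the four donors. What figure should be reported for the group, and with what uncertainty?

Following the cells from blood to well, you keep those that survive culture and raise CD25 and CD134. These may include some regulatory or bystander cells, so the gate defines your denominator, although low unstimulated background is reassuring.

Within each well, Tbx21 RNA must survive lysis and become cDNA. Amplification cannot recover molecules lost here, and abundant β-actin can pass while a scarce transcript is missed. Missing a tenth of expressing cells would turn an observed 40% into a true 44%, while it would take more than a quarter to exceed the interval below. Sensitive nested PCR limits later losses, but weak expressers can still be missed, so your endpoint is detectable transcript.

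At amplification, plates could differ, but their controls behaved and each donor is averaged over three. Even a ten-point shift on one plate would move the group mean by less than one point, so this is unlikely to matter.

Finally, the cells collapse into four independent donor values, with a mean of 40%, a standard deviation of 9.1 points and a standard error of 4.6. Report that Tbx21 mRNA was detected in 40% of responding cells, with a 95% confidence interval of about 25 to 55% (t distribution, three degrees of freedom), and show all four values. That interval covers donor and sampling variation, but not missed transcripts.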